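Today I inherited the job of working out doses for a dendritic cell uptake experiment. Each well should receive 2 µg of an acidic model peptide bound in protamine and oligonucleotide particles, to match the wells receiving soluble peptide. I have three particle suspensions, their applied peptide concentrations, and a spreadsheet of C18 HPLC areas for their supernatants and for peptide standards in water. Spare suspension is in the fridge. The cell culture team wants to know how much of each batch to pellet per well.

The dose depends on bound peptide, which depends on those water standards. An acidic peptide can be partly held up in the HPLC and come out in the following run, particularly without protamine. My supernatants contain some protamine and my standards have none, so the slope may be too shallow. I would overestimate free peptide and give the cells too much. By arithmetic alone, a 10% loss confined to standards makes 25% loading look like about 17%, and I would dose half as much again as intended. A harsher gradient may not help, so I will remeasure with protamine in every vial.

1. I will clear the particles first, because extra protamine could alter binding. I will start with two spins of two hours at about 21,000 g and 4 °C, transferring the supernatant between them.
2. I will make at least four standard concentrations in water, independently in duplicate.
3. To 190 µL of every standard and supernatant, I will add 10 µL of 1.5 mg/mL protamine, giving 75 µg/mL added. This is the step that matters most. If anything clouds, I will try acidifying before spiking and revalidate.
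4. I will run the C18 column with 0.075% TFA and roughly 3.5–66.5% acetonitrile over 15 minutes, reading at 215 nm, with standards at both ends. Protamine must separate from the peptide.
5. The evidence is qualitative and from a single peptide, so I will inject the top standard spiked and unspiked, each followed by a protamine-only blank. I want negligible peptide after the spiked one, and steady areas up to the highest total protamine expected. Otherwise I will raise the spike. I will also check recovery of peptide added to a real supernatant.
6. Calibrating with pre-spike concentrations, I will take bound peptide as applied minus free, in µg/mL. Dividing 2 µg by that gives the millilitres to pellet per well.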